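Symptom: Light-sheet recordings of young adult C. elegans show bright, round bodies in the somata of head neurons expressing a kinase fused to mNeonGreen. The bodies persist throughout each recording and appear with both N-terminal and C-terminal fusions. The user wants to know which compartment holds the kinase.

Such images can arise because mNeonGreen itself, although monomeric in vitro, forms largely immobile foci in neuronal cell bodies. Switching termini can preserve them, and single-copy expression only weakens them. Image the tag alone, matching promoter, expression level, neurons and age, since evidence across conditions is thin. Then rebuild the fusion with monomeric EYFP (A206K), which by itself stays diffuse, and compare at similar, near-native expression. Assign a compartment only if the bodies survive the swap, are absent from the tag-only control and match a marker. Otherwise, report possible tag aggregates.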